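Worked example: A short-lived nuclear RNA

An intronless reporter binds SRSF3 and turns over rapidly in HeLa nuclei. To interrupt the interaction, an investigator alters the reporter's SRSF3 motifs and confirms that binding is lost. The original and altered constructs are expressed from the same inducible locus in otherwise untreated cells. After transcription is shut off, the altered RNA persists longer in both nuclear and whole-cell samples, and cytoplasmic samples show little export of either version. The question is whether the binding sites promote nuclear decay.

The interpretation depends on how the interaction was removed. When SRSF3 itself is knocked down in HeLa cells, the exosome adaptor NEXT, comprising RBM7, ZCCHC8 and MTR4, declines with it. A bound transcript may then last longer for want of decay machinery, so those proteins must be blotted. In this example, only the reporter was changed. The cells retain their SRSF3, and there is no knockdown to carry NEXT down with it. An ordinary comparison of half-lives is appropriate.

Normalize each time point to a stable reference RNA and then to the value at shutoff. Plot the natural logarithm of the fraction remaining against time. If the plot is linear, its slope is −k and the half-life is ln(2)/k. Fit each biological replicate separately and compare the constructs.

Because SRSF3 also assists export, slower disappearance from the nucleus alone would be ambiguous. The whole-cell and cytoplasmic measurements address that concern. A reproducibly longer half-life therefore supports the conclusion that these sites promote nuclear decay.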